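A working rule carries the conditions in which it was made, and it describes new cases as though those conditions still held.

Consider antifungal peptides ranked by killing in low-salt buffer. In growth medium, one loses much of its potency while a close relative loses none, probably through differences in salt tolerance, cell number and exposure. No single adjustment converts the buffer doses.

Or consider slow brain waves, which flip sign at a characteristic depth in rat cortex. Adult landmarks place the flip too shallow in two-week-old animals, whose middle-layer currents are immature. Both rules depend on something that has changed.

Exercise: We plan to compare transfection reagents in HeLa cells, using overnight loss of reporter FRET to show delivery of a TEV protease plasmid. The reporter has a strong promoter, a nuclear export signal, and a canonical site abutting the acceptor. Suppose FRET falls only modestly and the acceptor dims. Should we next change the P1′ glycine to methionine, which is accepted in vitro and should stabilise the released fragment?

Solution: Methionine's acceptability was established under other conditions, so relying on it assumes that those conditions don't matter. The purified digest corresponds to the buffer or the adult rat, and the cellular reporter to the medium or the pup. Cleavage will be overestimated, and every reagent could appear useless.

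The analogies don't supply the repair, which is particular to this protease. A site touching a folded domain can remain mostly intact overnight, probably because it is hard to reach, and methionine can then return FRET almost to control. Keep glycine and add a charged spacer of about ten residues after the site. Expect almost complete cleavage with the acceptor preserved, and compare reagents at a subsaturating protease dose.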